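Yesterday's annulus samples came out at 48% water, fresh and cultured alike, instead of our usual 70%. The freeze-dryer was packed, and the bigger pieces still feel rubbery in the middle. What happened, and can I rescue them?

Your samples almost certainly didn't finish drying. An overloaded freeze-dryer can lose vacuum or let thick pieces thaw, and leftover water then counts as dry tissue. Fully dried annulus is hard throughout. At your usual 70%, a 100 mg piece should dry to 30 mg, whereas yours would weigh 52 mg.

The water measurements should be recoverable, because your original wet weights still stand.

- Defrost the condenser and check that the empty dryer reaches its usual readings, typically around minus 50 °C and 0.1 mbar or lower. If it doesn't, check the seals and pump oil.
- Cut the large pieces to 2 to 3 mm thick, keeping every fragment in its original tube.
- Refreeze at minus 80 °C and dry a half load for 48 hours with the caps open.
- Cap promptly, weigh at room temperature and dry for another 12 to 24 hours. Repeat until weights change by less than 1%.

Redry the small pieces too, since they can feel dry while holding water. If the dryer is busy, keep everything frozen, or dry to constant weight at 60 °C if you only need water, GAG and hydroxyproline.

Total GAG and collagen should be fine, but distrust RNA, enzyme activity or histology from pieces that may have thawed. Recalculate anything already normalised to yesterday's dry weights.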